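One unblocked primer end can clutter an RNA sequencing library with counterfeit tags. The enzyme supplied to copy RNA possibly copies through the primer too, then switches templates, giving artifacts that survive purification. More broadly, an active processing step may yield products beyond those intended, and their origin is easily misread.

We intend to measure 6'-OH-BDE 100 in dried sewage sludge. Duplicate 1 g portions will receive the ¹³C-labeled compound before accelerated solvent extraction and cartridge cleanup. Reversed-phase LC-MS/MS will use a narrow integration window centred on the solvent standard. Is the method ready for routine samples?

Again, a step capable of causing reactions is presumed to create nothing unexpected.

| Role | Library | Sludge |
|---|---|---|
| Active step | Enzymatic copying | Hot extraction |
| Susceptible material | Primer | Analyte and label |
| Possible misreading | Artifact accepted | Converted analyte rejected |

Sediment extraction increases conversion of both isotopic forms to an unidentified OH-pentaBDE that runs slightly earlier. In sludge this remains a suspicion, but it would depress recovery and risk false negatives. Because the misreading is reversed, we would include this product, whereas the sequencer blocks the primer to avoid one.

Hold the samples until an extracted sludge spike has been compared with a solvent standard. Only if both channels show the same conversion should you widen the window. In that case, anchor both peaks to each injection's labeled trace, and divide summed native areas by summed labeled areas for all standards, blanks and samples.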